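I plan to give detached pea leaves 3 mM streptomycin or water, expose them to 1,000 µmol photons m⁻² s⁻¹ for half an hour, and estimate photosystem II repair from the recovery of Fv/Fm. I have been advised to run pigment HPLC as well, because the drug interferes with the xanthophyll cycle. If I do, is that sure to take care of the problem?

HPLC detects the problem whatever its cause, but does not remove it. In detached pea leaves, streptomycin slows zeaxanthin epoxidation after moderate light, even when Fv/Fm matches controls.

Freeze replicates from both treatments before exposure, at its end and through 4 h of dim-light recovery. From violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z), calculate the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z). Expect treated leaves to finish roughly ten percentage points higher. If they stay higher, report zeaxanthin retention as a confound and do not credit a recovery difference to repair alone.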